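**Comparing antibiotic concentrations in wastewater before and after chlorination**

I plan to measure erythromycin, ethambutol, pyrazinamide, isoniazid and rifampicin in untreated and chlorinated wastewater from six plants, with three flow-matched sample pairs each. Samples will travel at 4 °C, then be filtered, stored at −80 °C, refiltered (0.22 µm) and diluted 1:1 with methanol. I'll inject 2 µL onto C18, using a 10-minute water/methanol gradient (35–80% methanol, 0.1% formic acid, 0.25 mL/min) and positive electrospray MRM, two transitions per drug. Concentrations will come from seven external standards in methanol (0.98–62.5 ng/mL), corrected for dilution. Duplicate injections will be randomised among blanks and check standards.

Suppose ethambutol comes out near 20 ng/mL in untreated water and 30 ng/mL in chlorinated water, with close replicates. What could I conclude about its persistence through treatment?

You could conclude that ethambutol is still detectable after chlorination, provided its transition ratio matches the standards. You could not say what fraction survives, or that its concentration rose.

The difficulty is that wastewater components can alter electrospray response, while your standards contain only methanol. That would largely cancel in a comparison if both waters suppressed the signal equally, but there is good reason to expect otherwise. Ethambutol is very polar and protonated in formic acid, so at 35% methanol it will elute near the void, together with salts and polar organics. A twofold dilution does little to relieve this, and treatment changes that background.

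For illustration, a true fall from 80 to 40 ng/mL would give exactly your readings if the untreated sample retained 25% of its signal and the chlorinated sample 75%. Close replicates and clean check standards would not reveal this.

Add deuterated ethambutol before filtration, or use standard additions in each water, and ideally improve retention with HILIC. The corrected pairs can then tell you about persistence.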